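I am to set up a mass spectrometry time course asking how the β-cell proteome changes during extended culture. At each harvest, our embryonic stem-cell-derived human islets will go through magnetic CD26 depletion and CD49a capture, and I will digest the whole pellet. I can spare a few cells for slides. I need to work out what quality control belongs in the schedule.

My digest will pool every captured cell, and δ cells can make up around a sixth of those. That is known for one line and protocol, although labs get differing results, so I must look at ours. Insulin paired with glucagon or SLC18A1 would leave these insulin-negative cells unidentified while their peptides entered my β-cell proteome. At each harvest I will stain input and captured cells for insulin and somatostatin, scoring somatostatin-only cells across several hundred nuclei. Wherever their share could affect the measurements, I will state it and describe that proteome as β-enriched.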